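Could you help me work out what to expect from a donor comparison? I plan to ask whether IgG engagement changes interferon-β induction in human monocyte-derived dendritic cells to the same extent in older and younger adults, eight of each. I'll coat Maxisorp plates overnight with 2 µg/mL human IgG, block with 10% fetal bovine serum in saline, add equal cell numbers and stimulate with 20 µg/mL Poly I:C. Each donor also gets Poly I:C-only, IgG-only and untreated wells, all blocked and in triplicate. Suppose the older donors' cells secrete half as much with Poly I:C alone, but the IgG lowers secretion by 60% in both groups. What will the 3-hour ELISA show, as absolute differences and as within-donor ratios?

Let's start with what the ELISA sees, which is interferon-β accumulated in the supernatant over three hours. We can call the younger donors' Poly I:C response 100 units, making the older response 50. Removing 60% leaves 40 and 20.

Could something else create or hide that signal? Detached IgG might interfere with the assay, but we have coated very little, most stays bound, and the sandwich antibodies are specific for interferon. Interference would have to be a sizeable fraction of the response to matter, which is unlikely, and the IgG-only wells would expose added signal. All wells are blocked alike, so if IgG did nothing, we would expect ratios near one.

We should also consider the assay floor, since three hours is early. Our lowest value is a fifth of our highest, so the younger response needs to be at least five times the quantification limit. Otherwise, the older donors' ratios would be distorted first. Poly I:C induces interferon-β rapidly in these cells, so a sensitive ELISA should manage, provided we check that the lowest samples fall on the standard curve.

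We therefore expect an absolute drop of 60 units in younger donors and 30 in older donors, with a within-donor ratio of about 0.4 in both after background subtraction. The smaller absolute drop simply reflects the lower starting response. We should compare log ratios between groups, and here they would indicate the same proportional suppression at both ages.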